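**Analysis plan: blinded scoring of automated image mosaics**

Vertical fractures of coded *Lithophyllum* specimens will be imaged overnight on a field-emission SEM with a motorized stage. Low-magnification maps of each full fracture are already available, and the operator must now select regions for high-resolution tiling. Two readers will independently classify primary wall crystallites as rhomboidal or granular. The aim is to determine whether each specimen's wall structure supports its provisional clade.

Tiles will target boundaries between hypothallial filaments, in the basal layer or in secondary hypothallus covering an old conceptacle, because the plates are most regular there. Random tiling would mostly sample perithallus, where crystallites often appear granular, as they usually do in the epithallus. Both readers could then agree on the wrong class.

Readers will score the outermost wall layer face-on in several cells and record the tissue. Perithallial granules will not overrule hypothallial rhomboids. Because evidence is limited and other laboratories report mixed results, we will first check this tissue contrast in sequenced references.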